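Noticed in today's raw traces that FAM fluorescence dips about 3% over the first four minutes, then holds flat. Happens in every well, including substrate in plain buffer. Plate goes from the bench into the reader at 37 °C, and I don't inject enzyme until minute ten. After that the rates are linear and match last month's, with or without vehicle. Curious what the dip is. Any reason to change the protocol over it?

The dip is almost certainly the plate warming to 37 °C, and there's no reason to change the protocol. FAM fluorescence usually falls slightly as temperature rises, and a few minutes is a reasonable time for a plate to equilibrate. If the buffer is Tris, warming also lowers its pH by about 0.4 units, which dims fluorescein a little more.

Seeing it in plain buffer and having it level off both fit that explanation. The signal is flat for six minutes before injection, and the rates are linear and match last month's, so the existing wait is doing its job.

For any baseline subtraction or normalization, the readings from about minutes seven to ten are the ones to use. It's also worth noting in the protocol that the ten minutes is for temperature equilibration, so that nobody trims it later.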